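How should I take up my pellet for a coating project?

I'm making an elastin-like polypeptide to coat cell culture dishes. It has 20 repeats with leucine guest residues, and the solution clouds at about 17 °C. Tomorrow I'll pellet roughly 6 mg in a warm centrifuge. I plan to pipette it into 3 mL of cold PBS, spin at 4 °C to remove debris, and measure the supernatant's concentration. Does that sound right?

Best answer: Your cold spin could remove the product. Short, hydrophobic chains like yours can remain aggregated far below their clouding temperature, especially above roughly 0.4 mg/mL. Keep the warm step brief, chill the pellet immediately, and use more than 15 mL of ice-cold PBS. Then bath sonicate on ice for 30 minutes before spinning. Results vary between labs, so spin a little first and compare its pellet and supernatant on a gel. If product still pellets, add cold buffer and sonicate again.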